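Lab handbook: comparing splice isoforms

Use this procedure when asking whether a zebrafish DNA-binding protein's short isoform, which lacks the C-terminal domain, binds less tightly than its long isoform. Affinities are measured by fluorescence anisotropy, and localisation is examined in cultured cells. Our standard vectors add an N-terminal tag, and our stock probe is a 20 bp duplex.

1. Purify both isoforms identically, untagged and without bound nucleic acid. Identical tags can act unequally: one DNA-binding enzyme is weakened by its N-terminal tag only when truncated. Our isoforms need checking for this.
2. Titrate against 20, 40 and 60 bp labelled duplexes, each at 1 nM. That enzyme's untagged truncation shows its disadvantage only on longer probes, which our stock probe would miss.
3. Image N-terminal and C-terminal fusions of both, because tag position may change the answer.
4. Report Kd(short isoform)/Kd(long isoform) by DNA length, and credit the domain only with differences found untagged.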